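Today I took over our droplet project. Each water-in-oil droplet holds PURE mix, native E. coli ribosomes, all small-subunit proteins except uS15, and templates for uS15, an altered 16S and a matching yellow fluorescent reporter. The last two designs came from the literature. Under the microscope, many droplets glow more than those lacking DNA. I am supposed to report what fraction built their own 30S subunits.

The usual analysis counts every droplet brighter than the DNA-free ones, but that also counts droplets where native ribosomes read the reporter. Published orthogonal Shine–Dalgarno (SD) sites give mixed results across labs, from no detectable leak to roughly a tenth of normal output. That could rival my weak new subunits.

I will therefore begin in bulk, with our own mix. Native and engineered subunits each get the candidate reporter and, separately, a normal one, alongside a blank without 16S. Dividing native candidate output by native normal output gives leak. Dividing engineered candidate output by native candidate output gives discrimination. A pair with low leak and high discrimination can stay.

Otherwise, one option is to swap both the standard strong SD and the native anti-SD for their complements, keeping them antiparallel and the start codon at the same distance. The reporter then resembles the native anti-SD and should bind it poorly. This can bring leak near a background of 2%, but I must repeat the test, since pyrimidine richness guarantees nothing. Only the native ribosomes need excluding, so new subunits reading the uS15 message is fine.

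For the droplets, I will use 0.03 µM native 30S, 0.3 µM 50S and 0.5 µM of each supplied protein. That includes purified bS1, which the complemented pair needs. Templates will be 20 nM for 16S, 2 nM for the reporter and 4 nM for uS15, which retains a normal SD. Because uS15 binds early, I will express it for two hours, then add the 16S template and emulsify.

I will image for four hours at 37 °C. Droplets missing only the 16S template should stay at background, and they will set my counting threshold. Another batch will lack the uS15 template, though removing it also eases competition, and some subunits may work without that protein.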